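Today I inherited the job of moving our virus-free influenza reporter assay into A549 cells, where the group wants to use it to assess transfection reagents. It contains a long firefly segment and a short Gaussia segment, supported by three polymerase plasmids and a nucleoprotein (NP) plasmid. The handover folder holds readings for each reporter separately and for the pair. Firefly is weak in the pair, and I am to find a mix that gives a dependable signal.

The usual move would be to add polymerase and follow the normalised ratio, but that could lead me to a dimmer assay. With NP unchanged, output can drop, especially for firefly, while the ratio improves. I will therefore try raising all four plasmids proportionally first.

Alongside that I need baseline, NP-only and polymerase-only increases, all with matched DNA totals. Each gets replicated firefly, Gaussia and dual-reporter wells. I will track output as each raw reading over its baseline value. For balance I will use R = (dual firefly / dual Gaussia) / (solo firefly / solo Gaussia).

If R climbs, I must check its four ingredients, because a collapse in solo firefly could explain it. I will accept a mix only if raw dual firefly rises and clears background. Before blaming transfection for dim wells, I will check baselines, replicates and a control that needs no viral polymerase.

Evidence from one HEK293T system may not carry over to A549, so my own repeated pilots will set the expected gain.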